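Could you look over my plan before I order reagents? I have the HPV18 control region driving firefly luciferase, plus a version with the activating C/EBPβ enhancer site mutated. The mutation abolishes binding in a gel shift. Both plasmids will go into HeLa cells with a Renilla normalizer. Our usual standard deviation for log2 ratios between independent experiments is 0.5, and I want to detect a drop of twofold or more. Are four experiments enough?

Yes, go ahead. This calculation misleads when the host cannot activate through the site, as in C33A, where such mutants resemble wild type, possibly because BRM and BRG1 are scarce. You are using HeLa, which supports this activation, so expect roughly a fourfold drop.

For 80% power at two-sided 5%, n ≈ 8(s/d)² + 2. Your standard deviation, s = 0.5, and log2 effect, d = 1, give four independent experiments. Reports vary between laboratories, so check the size of the drop as you analyze your results in the usual way.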